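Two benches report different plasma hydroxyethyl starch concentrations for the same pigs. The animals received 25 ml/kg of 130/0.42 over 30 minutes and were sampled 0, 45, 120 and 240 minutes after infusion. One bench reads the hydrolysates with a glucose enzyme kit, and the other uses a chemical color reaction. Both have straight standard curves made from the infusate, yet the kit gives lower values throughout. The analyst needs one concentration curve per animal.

The likely cause is increased substitution of the circulating starch. The kit detects only unsubstituted glucose, whereas a color reagent such as o-toluidine detects hydroxyethylated glucose too.

A gap at time zero looks like a calibration fault, but do not rescale to close it. "Zero" comes after half an hour of cleavage and clearance, when most of the rise in substitution has already taken place. An o-toluidine excess of around 15–30% is expected there and through 240 minutes, and it need not widen.

To check, mix infusate into ice-cold blank plasma and immediately begin the hot alkali, ethanol, acid and neutralization steps. Read the hydrolysate by kit and by o-toluidine against identically prepared standards. If these disagree, investigate reagents and handling. If they agree, the gap in the pigs probably reflects altered polymer, and you should use o-toluidine for the entire curve.

Estimate substitution as 1 − U/T, using unsubstituted glucose U and total glucose T. This restates the discrepancy and cannot independently verify it. Other products or infusion schedules need their own paired measurements.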